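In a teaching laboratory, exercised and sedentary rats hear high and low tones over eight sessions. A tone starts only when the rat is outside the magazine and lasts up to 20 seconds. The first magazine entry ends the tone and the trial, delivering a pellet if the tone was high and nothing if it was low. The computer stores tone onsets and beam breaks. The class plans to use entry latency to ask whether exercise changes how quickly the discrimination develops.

Question 1. Could latency miss discrimination expressed in other magazine measures during these tones?

That concern arises when a cue runs for a fixed period and rats are free to wait inside, visit repeatedly or arrive early. Different animals then show learning in different measures, and combining them within each animal helps.

Here the first entry ends the trial. No rat can accumulate magazine time or make a second visit during the tone. The entry count is either zero or one, and the latency record already shows which. The class can go ahead with latency, because a composite would add no information.

Question 2. What are the steps?

First, subtract tone onset from the time of the first entry on every trial. Assign 20 seconds to trials without an entry. Dropping those trials would discard successful withholding during the low tone.

Next, average these capped latencies by rat, tone and session, and plot individual curves along with group means.

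Then run a mixed ANOVA with exercise as the between-subject factor and tone and session as within-subject factors. Inspect the residuals and apply a sphericity correction where needed.

Finally, report effect sizes, confidence intervals and the proportion of trials reaching the limit. If many reach it, a survival model that accounts for repeated trials within rats can treat them as censored.

Question 3. Which results answer the class's question?

Shorter latencies to the high tone than to the low tone indicate discrimination. An exercise × tone interaction means that the size of this gap differs between groups when averaged over training. An exercise × tone × session interaction means that the gap develops differently, and the curves show which group separates the tones earlier.

A main effect of exercise alone shows only that one group generally responds sooner, which could reflect movement speed or motivation.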